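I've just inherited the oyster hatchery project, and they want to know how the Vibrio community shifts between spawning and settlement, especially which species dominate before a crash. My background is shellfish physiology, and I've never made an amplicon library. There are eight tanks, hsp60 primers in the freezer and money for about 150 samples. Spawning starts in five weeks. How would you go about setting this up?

I'd collect generously and choose what to sequence once you know which tanks crashed. Sample every tank daily, freezing a few hundred rinsed larvae and a 0.22 µm filter from 500 to 1,000 mL of water at -80 °C. Sample before water changes, include intake water and algal feed, and log mortality.

Spend about 120 libraries on baselines and the days preceding crashes, with age-matched healthy tanks, 15 on sources, and 15 on blanks, mock communities and a pilot. If nothing crashes, spread them across developmental stages.

This week, ask a sequencing facility to make the libraries and check that your primers target Vibrio and have compatible adapters. Trial extraction and PCR on hatchery water and spat by week three. Add total Vibrio qPCR, because percentages alone can hide a bloom. Before calling a species dominant, check its bias in mocks made from counted cells, since hsp60 reads can overstate some, such as V. vulnificus, and understate others, such as V. crassostreae.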